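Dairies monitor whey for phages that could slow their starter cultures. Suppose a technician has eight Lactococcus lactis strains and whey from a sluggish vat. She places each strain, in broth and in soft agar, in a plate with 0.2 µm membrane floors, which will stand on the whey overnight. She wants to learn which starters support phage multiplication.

Before incubation, she should seal all the wells with adhesive PCR film, pressing around each rim without loading the membranes. Standing on whey does not reliably keep wells full. Under an ordinary lid they lose liquid, which depresses broth titres and can abolish recovery from agar, making a susceptible starter look unaffected. Phages reach sealed cultures without evaporative flow and can multiply there without ventilation. Because direct evidence covers few organisms, she should confirm amplification with a known starter phage and accept negatives only from wells that kept their volume.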